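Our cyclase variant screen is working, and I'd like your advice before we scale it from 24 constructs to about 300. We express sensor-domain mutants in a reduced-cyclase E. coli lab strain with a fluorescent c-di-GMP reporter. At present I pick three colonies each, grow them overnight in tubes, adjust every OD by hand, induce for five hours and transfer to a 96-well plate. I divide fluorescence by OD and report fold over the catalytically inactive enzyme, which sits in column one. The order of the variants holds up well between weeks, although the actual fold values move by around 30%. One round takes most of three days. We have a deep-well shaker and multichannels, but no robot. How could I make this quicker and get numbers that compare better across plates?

I'd move everything into 96-well blocks, stop adjusting ODs and normalize to an active reference on every plate. Stable rankings with 30% drift suggest a sound assay with a noisy denominator, since small changes in the inactive control move every fold value.

1. Array sequence-verified clones as glycerol stocks. One verified clone tested on three days tells you more than three colonies on one day, and removes the picking.
2. Inoculate 500 µL per well in 2 mL blocks with breathable seals. Grow overnight to saturation, which largely evens out density, at about 800 to 1,000 rpm on a short-throw shaker.
3. Dilute 1:100, grow for a fixed time, around two hours, and induce for your usual five. Test adding inducer at dilution too, as it may save a step. Stagger blocks to keep timing equal.
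4. Give each plate four wells each of inactive enzyme, empty vector, parent enzyme, a strong variant and medium blank, spread across it, since column one confounds the control with edge effects. That leaves 76 variants per plate, so 300 fit on four.
5. Fix the reader gain and volume, and use one batch of medium and frozen inducer aliquots. Mix well before reading, because high c-di-GMP makes cells clump, and dilute if OD is outside the linear range.
6. Subtract blanks, calculate fluorescence per OD, and report (variant minus inactive) divided by (parent minus inactive). If the parent is barely active, scale to the strong variant instead. Flag poorly growing wells, whose ratios can look like hits.

Run your existing 24 this way on two days first. If the ranking holds and the spread shrinks, scale up, with each round taking an overnight plus one day. If it doesn't shrink, a constitutive second fluorophore is the next improvement.

Use empty vector for any rise over the host's baseline, since a dead cyclase can lower the remaining c-di-GMP and inflate fold values without changing the ranking. This doesn't happen in every strain, so compare the two controls in your pilot.

Retest the best 20 to 30 from fresh transformants at several inducer levels, since reporter saturation can make your strongest variants look identical.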